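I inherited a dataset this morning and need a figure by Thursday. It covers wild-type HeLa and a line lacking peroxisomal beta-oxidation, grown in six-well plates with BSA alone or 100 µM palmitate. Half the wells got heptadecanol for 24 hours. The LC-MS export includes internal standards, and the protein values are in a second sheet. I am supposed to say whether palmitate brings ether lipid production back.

My instinct is to total everything, but I need separate panels for the two head groups. Palmitate should pull wild-type ether PC labeling down and leave the mutant's unmoved, even if its ether PE almost fully recovers. Totaling would shrink the fold recovery and shift my yardstick.

I'll scale each marker to its class standard and protein, then subtract the wells without heptadecanol. PE(O-39:7) gets the main panel, where I'll look for a rise within the mutant and show both wild-type groups. PC(O-37:4) goes underneath, and a flat result there won't overturn my verdict.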